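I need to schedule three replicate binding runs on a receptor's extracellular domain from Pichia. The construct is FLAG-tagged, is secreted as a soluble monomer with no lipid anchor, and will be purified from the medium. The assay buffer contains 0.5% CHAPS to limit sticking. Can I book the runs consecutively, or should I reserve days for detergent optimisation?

Relying on a mild detergent when I want individual molecules gives me pause, since mildness can mean incomplete separation. Full-length MT1 stays oligomeric in CHAPS-rich buffers, probably because membrane lipid and protein remain together. It needs CHAPS held to 0.1%, with at least an equal weight of Fos-choline-14.

That problem requires a protein that must be released from a membrane and kept dispersed. Mine leaves the cell already soluble and single, with no membrane-spanning segments. The CHAPS only coats surfaces and discourages adsorption, so a stronger partner would have nothing to dissolve. I'll keep the buffer as written and book the three runs consecutively, with no days set aside for detergent trials.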